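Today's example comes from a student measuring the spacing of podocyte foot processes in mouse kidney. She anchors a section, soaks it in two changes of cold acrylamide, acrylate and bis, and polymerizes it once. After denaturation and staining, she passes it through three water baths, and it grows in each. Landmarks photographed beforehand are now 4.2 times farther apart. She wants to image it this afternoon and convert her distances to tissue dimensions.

Does she need any more chemistry first? Think about what can go wrong with a bis gel. Some cross-linker molecules react at one end and keep a free vinyl group at the other. If you polymerize another gel inside that intact network, the new chains can attach to those groups, and the resulting ties may hamper expansion. That is the reason for treating with persulfate and TEMED in monomer-free water between castings.

Now count her polymerizations. Both monomer soaks came before the gel set, and the three baths simply washed out salt and let it swell. She has one network and will never cast another. Her leftover vinyl groups have no later gel to bond to, so quenching would serve no purpose.

She should carry on in the ordinary way. She changes the water until the size stops increasing, images the section, and registers it to the earlier pictures to check distortion. Then she divides each distance by the final landmark ratio. If that remains 4.2, an imaged spacing of 2.1 micrometers would represent 0.5 micrometers in the kidney.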